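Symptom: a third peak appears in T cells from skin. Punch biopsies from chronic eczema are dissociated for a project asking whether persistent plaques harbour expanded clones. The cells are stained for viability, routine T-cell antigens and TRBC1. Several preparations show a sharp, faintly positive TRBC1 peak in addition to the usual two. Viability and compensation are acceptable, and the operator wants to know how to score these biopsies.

Possible cause: Faint peaks are a frequent artefact of using TRBC1 without TRBC2, and they affect benign CD4+ and CD8+ cells. Real clones can look identical, so sharpness settles nothing.

Immediate action: Score these biopsies as indeterminate. Moving the cutoff to absorb the peak merely forces an unsupported answer.

Remedy: Repeat with both isoform antibodies in the same tube. Leave out γδ cells and draw the gate using antigens such as CD4, CD5 and CD7, keeping TRBC intensity out of the selection. Record no fewer than 200 gated events. A TRBC2:TRBC1 ratio outside 0.18 to 5.7 indicates restriction. Background T cells should form two distinct groups, usually at a ratio between about one and two.

If the signal stays weak: Stain the cytoplasm when surface CD3 or TRBC is dim or missing. Record absence of both isoforms as aberrant loss.

If no cells remain: Consider TCR gene rearrangement testing on stored tissue.

Caution: Evidence for these cutoffs is limited, so check them on control skin digested in the same way.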